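Does finding a molecule somewhere show that it was made there? Puromycin tags new proteins, and is used to demonstrate synthesis in nerve axons. Yet a brief pulse given only to cell bodies can label distant axons, possibly because tagged protein or the drug itself travels.

Similarly, natural killer cells cultured with activated T cells acquire the T cell marker CD3 by contact. A cytometrist who excludes everything bearing CD3 then discards real killer cells. In both cases, a signal's address misidentifies its source.

Consider a worked case.

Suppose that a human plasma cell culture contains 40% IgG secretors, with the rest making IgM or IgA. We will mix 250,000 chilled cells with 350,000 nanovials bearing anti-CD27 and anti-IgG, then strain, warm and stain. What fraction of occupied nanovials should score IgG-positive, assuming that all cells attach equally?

Mixing puts producers and non-producers in one liquid, where anything released can be credited to the wrong cell. IgG is the travelling molecule, and nanovials holding IgM or IgA cells are its recipients. Cold does not stop release completely, so expect more than 40%, by an amount that must be measured.

To approach the true figure, bring the cells to 25 µg/mL unconjugated anti-IgG before mixing, using about 1.4 µg in 55 µL. After an hour's loading on ice, rinse twice on a strainer so that no blocker competes during secretion. Incubate at 37 °C for only about 30 minutes, because longer capture narrows the dynamic range.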